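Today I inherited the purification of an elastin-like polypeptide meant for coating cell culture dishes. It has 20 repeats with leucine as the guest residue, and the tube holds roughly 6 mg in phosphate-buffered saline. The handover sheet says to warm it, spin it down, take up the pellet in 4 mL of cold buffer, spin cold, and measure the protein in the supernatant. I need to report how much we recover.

That makes 1.5 mg/mL. Such short, hydrophobic chains can remain aggregated far below their assembly temperature, especially above roughly 0.4 mg/mL, so my cold spin could remove the product. I'll warm only until it aggregates, spin promptly, and ice the pellet at once. Then I'll resuspend in 20 mL of ice-cold buffer and bath sonicate on ice, initially for 30 minutes, before spinning cold. Labs report mixed results on this behavior, so I'll first spin a small portion and compare its pellet and supernatant on a gel.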